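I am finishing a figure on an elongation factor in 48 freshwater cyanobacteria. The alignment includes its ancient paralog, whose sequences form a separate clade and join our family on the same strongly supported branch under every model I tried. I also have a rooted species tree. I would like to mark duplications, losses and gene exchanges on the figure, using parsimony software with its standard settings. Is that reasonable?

Yes, go ahead. Raising the transfer cost, or switching to branch-length rooting, matters when reconciliation has to choose the root, because frequent transfers and tree errors mislead that choice. Your paralog already supplies a stable outgroup root, so the software has no such choice to make. Root on that branch, remove the paralog sequences, and reconcile with rerooting turned off and the usual costs of loss 1, duplication 2 and transfer 3. Costs that improve rooting are not known to improve event counts. State your settings and flag events that differ among equally cheap solutions.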